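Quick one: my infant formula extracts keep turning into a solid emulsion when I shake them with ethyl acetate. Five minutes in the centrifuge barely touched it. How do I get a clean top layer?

Salt it out. Add about 3 g of sodium chloride per 10 mL of aqueous phase, stir it into the gel, and spin at 4,000 g or more for 10 to 15 minutes. If it holds, stir in 1 to 2 mL of acetonitrile to denature the milk proteins stabilizing it, then spin again. Failing that, freeze, thaw and respin.

Next time, remove the protein first. Vortex the reconstituted formula with two volumes of acetonitrile, spin, and salt out the supernatant. You can often use that top layer directly. If you need ethyl acetate, add it at this stage and invert gently instead of shaking.

Check recovery with a spike, since fat-soluble analytes can go down with the pellet.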